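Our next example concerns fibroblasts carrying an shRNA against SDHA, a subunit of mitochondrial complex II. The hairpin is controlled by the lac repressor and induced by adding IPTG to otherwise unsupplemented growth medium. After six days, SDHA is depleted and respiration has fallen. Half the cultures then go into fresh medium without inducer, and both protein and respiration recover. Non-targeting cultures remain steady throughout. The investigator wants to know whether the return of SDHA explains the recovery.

Ask yourselves what leaves the dish at washout. When the inducer is doxycycline, you remove an inhibitor of mitochondrial translation, which may burden deficient cells more than healthy controls. Drug relief can then imitate rescue, and you would restore the protein with an shRNA-resistant transgene while continuing the drug. Findings on that sensitivity are mixed, so anyone using doxycycline should check it in an independently depleted model.

These cultures, however, received IPTG. It acts on the lac repressor and is not an inhibitor of mitochondrial ribosomes. The source of that ambiguity is absent, so we can use the ordinary washout analysis.

For each line, subtract respiration under continued induction from respiration after washout, normalizing to viable cell number. Then subtract the non-targeting difference from the knockdown difference. Estimate this interaction and its confidence interval across independent experiments, and confirm that SDHA returns before or alongside respiration. If both hold, report that the results support recovery through restored SDHA expression.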